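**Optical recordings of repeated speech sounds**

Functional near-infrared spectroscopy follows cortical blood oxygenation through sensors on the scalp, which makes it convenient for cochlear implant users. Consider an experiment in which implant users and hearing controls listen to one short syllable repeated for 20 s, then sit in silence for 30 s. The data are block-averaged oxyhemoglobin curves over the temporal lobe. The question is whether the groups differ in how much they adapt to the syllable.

Like BOLD, this signal is approximately a sum of overlapping responses. When each syllable evokes a rise followed by an undershoot, the negative tails build up beneath the later part of the block. Listeners with smaller tails keep a higher plateau even if their onset response and adaptation are the same as everyone else's. Scaling by the onset peak leaves this bias in place.

The silence after the block supplies the missing measurement. Subtract a recovered pre-block baseline, then average each listener's onset peak, plateau and post-block trough. Locate these windows on the curve pooled across groups, since fMRI timings may not transfer exactly. Compare all three, repeat the plateau comparison among listeners matched on trough amplitude, and fit `plateau ~ group + onset + trough`.

Altered adaptation gains credibility if the gap survives and confidence intervals show comparable onsets and troughs. Adjustment may, however, remove real effects that share a cause with the trough. Support for this approach is limited and comes from fMRI, so inspect your own recordings for an undershoot first.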